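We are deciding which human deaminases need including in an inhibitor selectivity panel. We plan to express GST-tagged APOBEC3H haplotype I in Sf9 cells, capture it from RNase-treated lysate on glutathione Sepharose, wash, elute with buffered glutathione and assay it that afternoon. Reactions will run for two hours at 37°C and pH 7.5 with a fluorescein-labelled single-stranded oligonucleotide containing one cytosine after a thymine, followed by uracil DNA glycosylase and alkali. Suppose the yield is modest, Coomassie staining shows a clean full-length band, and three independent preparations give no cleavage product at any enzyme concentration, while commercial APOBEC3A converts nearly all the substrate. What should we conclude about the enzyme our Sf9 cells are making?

A cleavage band requires an enzyme that survives purification, reaches the DNA and leaves a uracil for the glycosylase to remove. APOBEC3A shows that the oligonucleotide and detection steps work, although it has shown this without your eluate in the tube.

The reaction conditions are unlikely culprits. APOBEC3H favours cytosine after thymine, and two hours at pH 7.5 should reveal appreciable activity. A nuclease would degrade the substrate, while buffering the glutathione removes the danger of an acidic eluate. GST might reduce activity, but I would not expect it to abolish it.

RNA is harder to dismiss, because it inhibits APOBEC3H and would increase along with the enzyme in your titration. However, RNase should have removed much of it, and the short protected duplex that remains is a normal part of the active dimer.

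Now consider what the clean band tells you. Coomassie stains folded and unfolded chains alike, and the resin selects for folded GST, whatever the state of its partner. Haplotype I carries glycine at position 105, which makes the protein unstable. It could work inside the cell, then lose its structure during washing and elution while GST keeps it soluble. Assaying that afternoon does not exclude this, and three preparations would simply repeat the same loss.

So an enzyme that was never active and one that died during purification would give you identical results. Separating them means looking before the column.

I would conclude only that the eluted material has no detectable activity, and keep APOBEC3H on the panel list for now. Assay fresh RNase-treated lysate, with two controls. Run matched lysate expressing a catalytically dead mutant, so that host activities cannot pass for deamination, and spike a portion of that with a little APOBEC3A to show that lysate permits detection. Product specific to the wild type would mean that your cells make active enzyme and the purification loses the activity. I think that outcome more likely than not, and I am very sure the present blanks cannot establish that the cells make an inactive enzyme.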